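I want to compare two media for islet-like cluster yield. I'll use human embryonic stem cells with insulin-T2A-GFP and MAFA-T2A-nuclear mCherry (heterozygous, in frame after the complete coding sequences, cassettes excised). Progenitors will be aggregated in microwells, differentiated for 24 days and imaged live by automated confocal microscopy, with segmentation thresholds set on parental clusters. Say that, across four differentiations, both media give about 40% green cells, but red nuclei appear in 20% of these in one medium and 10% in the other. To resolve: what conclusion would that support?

I first ask what makes a nucleus red. With T2A after the complete coding sequence, mCherry is made when that MAFA allele is translated, and GFP likewise follows insulin. The fluorescent proteins then persist independently, so I am seeing recent expression rather than current MAFA protein levels. That lag is shared by both media and fits a comparison of how many cells have switched the gene on.

Could something else look red? Dying cells and lipofuscin autofluoresce, perhaps more in one medium. To explain this gap, though, they would have to mimic red nuclei in an extra tenth of green cells while exceeding thresholds set on parental clusters. Without MAFA expression I would expect parental-like background, with scattered granules rather than filled nuclei, so this seems unlikely.

Could signal be hidden? Dim, deep nuclei can be missed, and larger clusters would lose more. Microwell aggregation limits size differences, however, and matching green fractions offer some reassurance. Halving detection would take a substantial difference in geometry, which should be obvious in the existing stacks.

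I would conclude that the media give similar proportions of insulin-expressing cells, but one gives twice the proportion with detectable MAFA expression, about 8% versus 4% of all cells. That supports choosing it for a more mature beta-like phenotype at day 24, although most green cells remain reporter-negative for MAFA. I would use cluster and cell counts per input to state absolute yield, and glucose-stimulated secretion before claiming better function.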